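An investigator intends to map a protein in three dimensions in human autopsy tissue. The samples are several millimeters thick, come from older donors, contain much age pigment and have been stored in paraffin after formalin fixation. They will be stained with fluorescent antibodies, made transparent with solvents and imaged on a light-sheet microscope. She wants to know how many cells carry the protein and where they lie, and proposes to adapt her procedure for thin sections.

Question 1. Which step of a typical section procedure should she move, and why?

She should move copper sulfate, which reduces lipofuscin autofluorescence, from after immunolabeling to before it. In thick archival human tissue prepared for solvent clearing, late copper suppresses the specific signal, so she would miss positive cells. Early copper largely removes the background and preserves the signal, with a benefit that lasts through clearing. The cause of the loss is unsettled. Copper could quench the bound fluorophore, or hours in acidic buffer could strip antibodies or damage the label. Neither can happen before the antibodies are added.

Question 2. What is the complete sequence?

She removes the paraffin, preclears overnight in 2:1 dichloromethane:tetrahydrofuran (THF) and rehydrates. She bleaches for 20 hours at 4°C in darkness, using 28% hydrogen peroxide with 4% THF, and gives two one-hour PBS washes. Next comes 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours at room temperature, shaken at 50 rpm in the dark. She washes twice more in PBS for an hour each, and again overnight. Only then does she perform any necessary antigen retrieval, permeabilize, block and immunolabel. Finally she washes, dehydrates in THF, delipidates in dichloromethane and clears in dibenzyl ether.

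Question 3. How should she settle the order for her own samples?

Laboratories differ in their results, so she prepares three matched spares, with copper before staining, after staining and left out. She compares signal and pigment at the surface and center without changing the imaging settings. Acceptable untreated background would let her drop copper, success with both orders would allow either, and failure with both would call for trying a lower dose or another quencher. She should expect the best contrast from pretreatment and, on finding it, process the whole series with copper between bleaching and labeling.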